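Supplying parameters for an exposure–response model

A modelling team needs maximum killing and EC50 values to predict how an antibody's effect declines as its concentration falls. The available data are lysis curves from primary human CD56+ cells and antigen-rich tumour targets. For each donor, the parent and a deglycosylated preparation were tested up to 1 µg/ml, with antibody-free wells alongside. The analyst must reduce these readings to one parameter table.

The choice of background governs both parameters. Use each donor's lysis with effectors and targets alone, and analyse the deglycosylated preparation as a second, weaker antibody.

Negative FcγRIIIa-binding or NK92 results do not justify using it as a blank. Primary cells are so much more sensitive that it may retain a curve displaced about 200-fold, rising to around 40% of parent lysis at 1 µg/ml. Because this rise begins near the parent's plateau, dose-by-dose subtraction creates a false downturn. The model then inherits an understated maximum and a distorted EC50.

Convert readings to 100 × (sample − spontaneous release)/(maximum − spontaneous release), and subtract the antibody-free value from both series. Fit a four-parameter logistic curve to each donor's parent data, confirm both plateaus, and pass those parameters to the modellers. If the deglycosylated series is still climbing, supply its top-dose lysis and concentration shift at equal lysis, since its fitted parameters would be approximate.

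The sizes quoted rest on one antibody and target line, so read the actual displacement from the curves in hand.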